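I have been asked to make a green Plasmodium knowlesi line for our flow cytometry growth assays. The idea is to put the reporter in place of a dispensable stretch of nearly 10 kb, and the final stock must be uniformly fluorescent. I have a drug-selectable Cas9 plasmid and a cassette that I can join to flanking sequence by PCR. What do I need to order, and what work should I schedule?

I should use one central guide and 800 bp arms, and book time for cloning. Each arm will be almost 5 kb from the cut. In P. knowlesi, distance erodes the edited share of survivors only gradually, and longer arms repair much of the shortfall. The usual 400 bp would give sparse, unreliable editing out there, whereas 800 bp gives about half. That estimate rests on one locus and guide, so mine could differ. Since the culture will be mixed, I'll bank only clones with confirmed integration and no original sequence.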